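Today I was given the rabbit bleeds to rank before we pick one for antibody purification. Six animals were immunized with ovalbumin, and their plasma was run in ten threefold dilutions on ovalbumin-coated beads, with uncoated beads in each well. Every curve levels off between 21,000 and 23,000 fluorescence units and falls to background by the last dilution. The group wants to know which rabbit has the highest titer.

Will EC50 do? It misleads when plasma samples plateau at very different heights, because each midpoint is measured against its own curve's top and the height is discarded. That would call for area under the curve or a single-dilution signal. These six all level off near 22,000, however, so there is no height difference to lose. What separates them is how far they can be diluted. I'll fit the usual four-parameter logistic curves, check the fits, and pick the rabbit with the largest EC50, expressed as a reciprocal dilution.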